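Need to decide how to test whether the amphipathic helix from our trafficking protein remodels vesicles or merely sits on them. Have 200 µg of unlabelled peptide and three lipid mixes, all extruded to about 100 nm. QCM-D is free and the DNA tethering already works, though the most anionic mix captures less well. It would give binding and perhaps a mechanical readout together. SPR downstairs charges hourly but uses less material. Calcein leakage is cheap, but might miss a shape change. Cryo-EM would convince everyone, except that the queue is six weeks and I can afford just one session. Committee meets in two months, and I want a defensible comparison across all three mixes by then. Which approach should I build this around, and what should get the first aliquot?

Build it around QCM-D, with calcein and DLS as supporting assays, and book the cryo-EM session today. Give the first aliquot to a QCM-D titration on the mix you expect to respond most strongly.

Your uneven capture matters because the mechanical readout, ΔD/−Δf, falls as vesicles crowd the surface. The sparsely captured anionic mix could look softer, or respond differently, for that reason alone. For tethered vesicles the ratio keeps changing even at low loading, so extrapolating to zero coverage won't remove the bias.

1. Before using peptide, record capture curves for each mix at one overtone and fit ΔD = a|Δf|^0.85, checking that the log-log slopes are near 0.85. Compare the prefactor a, or ΔD at matched Δf if the slopes differ. Choose a low loading that all three can reach, and stop each capture at that frequency shift. Check sizes by DLS, since diameter also affects dissipation.
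2. Budget roughly 110 µg for QCM-D, 30 µg for calcein and DLS, 30 µg for cryo-EM and 30 µg in reserve, in low-binding tubes. For a 3 kDa peptide, 300 µL at 3 µM uses 2.7 µg.
3. Titrate 0.1, 0.3, 1 and 3 µM in matched buffer, then rinse. Include a tether-only sensor, because a cationic helix may bind DNA.
4. Compare all mixes at two doses with three independent preparations. Departure from each mix's peptide-free curve suggests a structural change, although added peptide mass and vesicle loss also contribute. As a cross-check, capture pretreated and untreated vesicles and compare their values of a.
5. Run calcein and DLS at peptide-to-lipid ratios from about 1:500 to 1:20 to detect leakage, fragmentation or aggregation.
6. Use cryo-EM on the strongest and weakest responders, with and without peptide, adding the third mix if time allows. Screen by negative stain first, and keep the peptide-to-lipid ratio comparable.

Pay for SPR only if binding is too small to resolve, or you cannot tell weaker binding from weaker remodelling. If the cryo-EM slips, you will still have a defensible comparison, but reserve claims about specific shapes until you have images.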